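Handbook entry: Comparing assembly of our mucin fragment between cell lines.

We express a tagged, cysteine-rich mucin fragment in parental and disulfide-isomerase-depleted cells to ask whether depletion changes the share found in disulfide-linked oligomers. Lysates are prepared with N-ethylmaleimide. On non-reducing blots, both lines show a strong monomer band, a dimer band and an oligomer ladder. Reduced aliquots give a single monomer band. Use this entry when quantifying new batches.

Use the standard pairing of non-reduced and reduced lanes. Graded reductant is needed when a cysteine-rich protein runs wholly as oligomer in every non-reduced sample, leaving no room for a difference to show. This fragment already gives a measurable mixture.

1. Keep N-ethylmaleimide in the lysis buffer, because free thiols can form new disulfides during extraction.
2. Prepare one non-reduced and one reduced aliquot per lysate. Match protein concentration and heating so that handling does not mimic a cell line effect.
3. Load the two lines next to each other, leaving a gap before the reduced set, because reductant diffuses between lanes.
4. Transfer the gel with its wells attached, so that the largest species are included.
5. Calculate oligomer/(monomer + dimer + oligomer) for each non-reduced lane, using an exposure within the linear range to keep the ratio accurate.
6. Estimate total expression from the reduced lanes against a loading control. This is valid because the oligomers collapse.
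7. Compare fractions across independent cultures, since repeated loadings capture only technical variation.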